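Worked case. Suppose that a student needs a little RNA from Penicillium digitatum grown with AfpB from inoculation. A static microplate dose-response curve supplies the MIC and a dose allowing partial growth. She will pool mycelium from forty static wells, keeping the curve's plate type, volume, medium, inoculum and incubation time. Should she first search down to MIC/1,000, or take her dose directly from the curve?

Using a susceptibility assay to plan a harvest calls for some thought, because doses may not transfer between culture formats. In strongly shaken flasks, AfpB can abolish this fungus's growth at about 1/60 of the static MIC, so flask harvests require their own titration, reaching well below MIC/100.

Although the responsible factor is unknown, such a discrepancy requires some difference between the calibration culture and the harvest culture. Here there is none. Pooling increases the amount collected, while each well remains a repeat of the original assay.

She should take the dose directly from the curve. She can fill the forty wells at that concentration, grow untreated wells beside them, and pool each group at the usual time for extraction.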